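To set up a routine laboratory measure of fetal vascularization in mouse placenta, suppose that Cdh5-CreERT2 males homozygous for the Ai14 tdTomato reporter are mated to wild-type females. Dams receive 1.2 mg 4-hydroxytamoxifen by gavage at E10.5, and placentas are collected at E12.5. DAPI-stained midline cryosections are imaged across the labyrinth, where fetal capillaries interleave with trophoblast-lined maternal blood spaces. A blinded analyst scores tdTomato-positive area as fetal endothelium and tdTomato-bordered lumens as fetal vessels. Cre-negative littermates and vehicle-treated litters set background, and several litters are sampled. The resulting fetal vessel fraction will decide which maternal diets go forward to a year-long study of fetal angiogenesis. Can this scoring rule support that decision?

Let's see, for this to rank diets, red has to mean fetal endothelium, and about the same share of that endothelium has to turn red on every diet.

Could maternal vessels be labelled? No, both Cre and reporter come from the father, so the dam's cells have neither. Autofluorescence is covered by the Cre-negative littermates, and recombination without drug by the vehicle litters. Two days is enough for tdTomato to accumulate, and vessels sprouting from labelled cells inherit the label.

But paternal inheritance only tells us that a red cell belongs to the conceptus, and trophoblast belongs to it too. So we're relying on Cdh5 being an endothelial driver. The placenta is an awkward place to assume that, because trophoblast that meets maternal blood can adopt endothelial features, including VE-cadherin expression. That's clearest in the invasive cells around the spiral arteries, which lie outside your scoring region. I don't know how much this transgene would label trophoblast lining the canals and sinusoids after an E10.5 pulse, but nothing in the plan excludes it. Such labelling would need both Cre and drug, so both controls would look perfectly clean.

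Would it matter? A thin red lining would turn a whole maternal blood space into a fetal vessel, so even modest labelling could add substantial area. DAPI helps where a lumen contains nucleated fetal red cells, but many profiles will be empty, and your rule doesn't use that information. Blinding and extra litters would just reproduce the error, and a diet that enlarged maternal spaces could look angiogenic.

Then there's the share labelled. One oral dose may give incomplete recombination, and maternal diet can alter drug absorption and clearance. More red could therefore mean more exposure, with no additional vessels.

Both risks can be examined on the same sections, so I wouldn't let tdTomato alone choose the diets yet. I'd first co-stain pilot placentas for cytokeratin and the endothelial nuclear marker ERG. Check at confocal resolution that the red borders are endothelium rather than trophoblast, and that the fraction of ERG-positive cells labelled is high and similar across diets. The rule should decide the year-long study only if it passes both checks.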